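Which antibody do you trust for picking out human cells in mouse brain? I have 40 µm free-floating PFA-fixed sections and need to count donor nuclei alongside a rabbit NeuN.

I'd use mouse anti-human nuclei (HuNu), clone 235-1, Millipore MAB1281. STEM101 is a good nuclear alternative.

1. Block for an hour in 5% donkey serum with 0.3% Triton.
2. Incubate with HuNu, starting at 1:500, and your NeuN for 24 to 48 hours at 4°C.
3. Wash, then apply highly cross-adsorbed secondaries at 1:500 for two hours, plus DAPI. An IgG1-specific anti-mouse secondary reduces endogenous IgG background around the graft.

Include ungrafted and no-primary controls. If staining is weak, try pH 6 citrate at 80°C for 20 to 30 minutes. Count in confocal stacks, checking that labeling reaches the middle of the section, and remember that young human neurons can remain NeuN negative for weeks to months.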